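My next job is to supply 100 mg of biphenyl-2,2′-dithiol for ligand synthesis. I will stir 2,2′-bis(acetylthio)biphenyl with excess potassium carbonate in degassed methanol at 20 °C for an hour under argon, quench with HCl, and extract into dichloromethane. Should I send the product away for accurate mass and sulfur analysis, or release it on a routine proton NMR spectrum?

I would be trusting a deprotection to remove the caps and nothing else. Reactive mixtures sometimes go further and leave a convincing relative of the target. Extra iron in an enzyme assay can do so, probably by splitting a peroxide product, which then turns into an isomer. My skeleton has its own version: the bis(methylthio) compound may lose sulfur and close to dibenzothiophene with thiolate at 160 °C.

But that requires conditions able to break an aryl–sulfur bond. Mine is textbook thioester methanolysis at room temperature. Attack occurs at the carbonyl, and carbonate in cool methanol leaves these aryl–sulfur bonds intact.

Routine NMR is enough. I will confirm that the acetyl singlet has disappeared and that there are two SH protons for eight aromatic ones, then hand the material over under argon.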